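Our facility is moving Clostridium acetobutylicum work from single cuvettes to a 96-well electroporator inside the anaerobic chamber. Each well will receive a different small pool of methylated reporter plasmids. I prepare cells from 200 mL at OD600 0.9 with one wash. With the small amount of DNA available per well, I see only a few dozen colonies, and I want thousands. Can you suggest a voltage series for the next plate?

Change the cells first, because tuning voltage leaves a poorly competent batch as your starting material. Grow a full liter only to OD600 0.2–0.25, put it through two ice-cold anaerobic washes, and resuspend in 5 mL before adding DMSO to 10%. In cuvettes, this style of preparation can lift yields by a factor of a thousand or so. Reports from different groups disagree, so confirm it on your instrument by loading young and usual cells on one plate, with identical cell concentration, DNA and recovery. Then tune voltage on the winner.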